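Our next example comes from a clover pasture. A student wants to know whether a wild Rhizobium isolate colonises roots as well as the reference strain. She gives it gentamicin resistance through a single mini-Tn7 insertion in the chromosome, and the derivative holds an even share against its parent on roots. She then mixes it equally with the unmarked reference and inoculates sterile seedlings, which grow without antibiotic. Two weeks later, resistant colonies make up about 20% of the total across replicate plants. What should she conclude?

Before reading a fall in resistant colonies as a fall in the strain, ask where the resistance gene sits. When it rides on a plasmid, even one stabilised by RK2 par genes, some wild rhizobia shed it once selection stops. Those cells are then counted as the rival, and you would have to measure retention and identify the sensitive colonies before concluding anything.

Her gene sits in the chromosome. It is copied and inherited with the rest of that chromosome, so there is no marker plasmid for daughter cells to miss. The comparison with the parent also shows no evident cost of the insertion. She needs no retention correction and can use the counts as they stand.

So we do the ordinary calculation. The reference is total minus resistant, or 80%. The competitive index is the final odds divided by the starting odds, which is (0.2/0.8)/(0.5/0.5), or 0.25. She should calculate this for each plant, put a confidence interval on the mean log index, and report a roughly fourfold disadvantage in root colonisation under these conditions.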